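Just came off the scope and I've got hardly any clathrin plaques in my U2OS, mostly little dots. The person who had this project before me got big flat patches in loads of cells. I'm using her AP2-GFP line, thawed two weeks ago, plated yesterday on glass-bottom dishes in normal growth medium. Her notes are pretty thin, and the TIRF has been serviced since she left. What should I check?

My best bet is that you looked too early. Large plaques in U2OS build up over days as αVβ5 engages vitronectin from the serum, so mostly dots after one night is unsurprising. Image the same dishes at 48 and 72 hours, aiming for about 50 to 70% confluence.

The surface is next. Set up an uncoated dish alongside one coated with 5 to 10 µg/mL vitronectin for an hour at 37°C. If coating helps, your serum lot or glass may differ from hers. Avoid fibronectin, which suppresses plaques, and check her image metadata against her plating dates for clues to timing.

The service is a less likely culprit if the dots are crisp and the cytoplasm is dark. If the background is hazy, have the TIRF angle checked, or look at the bottom of the cells by confocal, where big patches should still show. Compare with her images at the same scale, too. A five-minute movie at one frame every two to three seconds is useful, because ordinary pits mostly vanish within a minute or two, while small plaques persist.

If there are still no patches after three days on vitronectin, stain for αVβ5 and endogenous AP2 alongside parental cells to see whether the reporter line has drifted. Then test for mycoplasma and thaw her earliest vial.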